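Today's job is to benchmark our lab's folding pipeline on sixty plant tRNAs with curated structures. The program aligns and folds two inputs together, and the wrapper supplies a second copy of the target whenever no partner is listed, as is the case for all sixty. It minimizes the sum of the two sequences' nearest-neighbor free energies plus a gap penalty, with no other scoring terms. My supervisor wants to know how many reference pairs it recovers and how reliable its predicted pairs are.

Does feeding in the same sequence twice distort anything? It can when the program is a pairwise stochastic grammar trained on diverged homologs. Such a model may learn that conserved positions tend to pair. A duplicate is conserved everywhere, so the model calls extra pairs, and precision falls with no gain in sensitivity.

Our score, however, contains only folding energies and a gap penalty. Nothing in it rewards a pair for being conserved. Two copies align without gaps, and any shared structure scores twice its single-sequence energy. Doubling every energy leaves the ranking of structures as it was. The cause of that bias is absent, so an ordinary benchmark will do.

First, I'll fix the program version and energy parameters, and decide in advance that a predicted pair counts as correct only if both positions match a reference pair.

Second, I'll run all sixty tRNAs through the wrapper as it stands and keep the lowest-energy structure for each. I'll score only the target copy, so that no pair is counted twice.

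Third, I'll tally the reference pairs, predicted pairs and correct pairs for each tRNA, and sum each count over the set.

Fourth, I'll calculate sensitivity as correct pairs divided by reference pairs, and positive predictive value as correct pairs divided by predicted pairs. These answer my supervisor's two questions, so I'll report them separately.

Fifth, I'll estimate the uncertainty by resampling whole tRNAs with replacement and recalculating both measures. I'll also inspect the worst predictions for mundane problems, such as numbering offsets between a sequence and its reference.

Then I'll write up the results as this energy model's accuracy on individual tRNAs, mentioning that no homologs were supplied. The duplicated input needs no correction, and the wrapper can stay as it is.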